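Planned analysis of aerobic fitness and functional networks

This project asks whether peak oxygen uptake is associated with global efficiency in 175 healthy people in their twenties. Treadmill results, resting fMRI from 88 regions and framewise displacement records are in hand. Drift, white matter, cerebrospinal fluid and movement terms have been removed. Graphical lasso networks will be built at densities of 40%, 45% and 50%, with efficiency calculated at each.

The standard pipeline will be used. Graphical lasso metrics show prominent motion dependence at about 5–25% density, where regressing out the global signal beforehand helps and adding it as a node does not. All our graphs have densities of at least 40%, where few motion effects are expected, so that concern calls for no extra processing. We will tune individual penalties to the stated densities, fit efficiency ~ oxygen uptake + mean displacement + mean pairwise correlation, and report correlations between efficiency and displacement as routine quality control.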